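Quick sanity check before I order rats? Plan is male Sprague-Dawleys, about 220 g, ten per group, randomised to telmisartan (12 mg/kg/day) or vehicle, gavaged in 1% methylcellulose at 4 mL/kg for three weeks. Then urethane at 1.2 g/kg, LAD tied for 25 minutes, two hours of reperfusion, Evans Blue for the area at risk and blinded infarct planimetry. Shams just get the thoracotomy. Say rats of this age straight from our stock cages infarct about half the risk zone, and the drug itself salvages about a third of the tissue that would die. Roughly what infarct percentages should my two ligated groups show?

The 50% baseline comes from stock animals, so the first question is whether three weeks of vehicle gavage would move it. Methylcellulose at this volume supplies 40 mg/kg/day of an essentially unabsorbed, poorly fermented polymer, in under 1 mL per starting rat. Handling stress can alter ischaemic tolerance, but rats largely habituate to competent gavage. A shift of a few percentage points is conceivable, whereas one rivalling the drug's 17 points is unlikely, and both groups share the exposure.

Urethane does more than anaesthetise: it increases reliance on the renin-angiotensin system for blood pressure, so telmisartan rats may run lower pressures during surgery. Erasing the benefit would probably take hypotension severe enough to compromise reperfusion. That justifies recording arterial pressure, but not revising the stated salvage.

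Evans Blue marks perfused tissue without distinguishing living from dead muscle within the risk zone. The LAD must be retied before injection, and planimetry needs the usual viability stain, such as TTC.

The expected infarcts are therefore roughly 50% of the area at risk with vehicle and 33% with telmisartan, since two thirds of the tissue that would have died still does.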